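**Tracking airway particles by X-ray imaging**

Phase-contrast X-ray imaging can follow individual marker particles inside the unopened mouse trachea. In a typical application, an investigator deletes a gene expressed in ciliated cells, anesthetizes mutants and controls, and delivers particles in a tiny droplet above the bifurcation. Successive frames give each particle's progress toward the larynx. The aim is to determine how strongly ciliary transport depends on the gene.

Sharper images do not reveal which force moves a particle. Even gentle exhalation drives mucus upward, and mice with paralyzed cilia may clear tracer at around 80% of the usual rate. Because air takes over when cilia fail but contributes little otherwise, it cannot be treated as a constant baseline.

The remedy is to measure without breathing. Euthanize each animal by ketamine/xylazine overdose, confirm death, and deliver the particles immediately. Hold the body horizontal at 37°C and start recording within about 30 seconds. Healthy cilia continue to carry mucus, whereas transport without functional cilia virtually stops.

Divide net movement toward the larynx by elapsed time, including stationary particles, and average within each mouse. Retained transport is 100 × mutant velocity/control velocity, with both measured after death.

These expectations derive from small liquid deposits in proximal airways, and agreement among laboratories is incomplete. Establish with your own particles that euthanized controls stay near their live speed and that a known immotile strain shows almost no movement.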